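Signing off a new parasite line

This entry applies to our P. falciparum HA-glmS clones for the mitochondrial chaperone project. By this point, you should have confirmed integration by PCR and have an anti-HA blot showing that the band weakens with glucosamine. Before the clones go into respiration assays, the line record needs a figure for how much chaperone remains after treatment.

1. Grow parent and clones with and without glucosamine, because insertion alone can change expression.
2. Harvest three stage-matched biological replicates, because editing may alter cycle timing.
3. Blot with an antibody against the chaperone itself and normalise for loading, because anti-HA cannot detect parental protein.
4. Record untreated tagged / untreated parent, treated tagged / untreated tagged, and their product, with uncertainty. The product is the fraction of wild type left, so halving a doubled baseline means no depletion.
5. Assay respiration in all four arms, because untreated clones may already be abnormal.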